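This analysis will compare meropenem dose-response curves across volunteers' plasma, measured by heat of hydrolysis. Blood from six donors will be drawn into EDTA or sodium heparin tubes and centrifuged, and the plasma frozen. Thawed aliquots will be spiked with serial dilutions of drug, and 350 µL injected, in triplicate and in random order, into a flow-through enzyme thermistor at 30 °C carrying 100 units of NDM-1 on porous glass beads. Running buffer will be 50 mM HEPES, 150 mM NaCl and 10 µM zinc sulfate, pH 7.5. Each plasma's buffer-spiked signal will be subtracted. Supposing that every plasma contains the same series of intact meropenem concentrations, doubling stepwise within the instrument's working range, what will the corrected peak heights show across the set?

The detail that governs the reading is the EDTA, because NDM-1 needs active-site zinc to hydrolyse meropenem. Plasma from these tubes contains roughly 5 to 8 mM EDTA, several hundred times the zinc concentration of the running buffer. Plasma calcium and magnesium offer little protection, since EDTA binds zinc far more tightly. Each injection therefore brings roughly 2 µmol of chelator through the column, against only 3.5 nmol of zinc in an equal volume of buffer.

Brief contact and spare enzyme capacity may cushion the first injections, but repeated exposure should strip zinc, and recovery between samples is likely to be incomplete. Subtracting the buffer-spiked plasma removes mixing heat but cannot restore lost hydrolysis.

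We therefore do not expect one common curve. EDTA plasmas should give low, flattened responses with drifting triplicates. Heparin plasmas on a fresh column should give peaks that roughly double with each step, but in random order, those following EDTA samples may also read low. These differences would reflect tube type and injection history, and must not be attributed to donors.

We will instead collect all six donors into sodium heparin and bracket the runs with meropenem standards in buffer to confirm stable activity. Any EDTA samples will be run last or on a separate column. With heparin alone, the corrected curves should be approximately linear and agree closely across donors.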